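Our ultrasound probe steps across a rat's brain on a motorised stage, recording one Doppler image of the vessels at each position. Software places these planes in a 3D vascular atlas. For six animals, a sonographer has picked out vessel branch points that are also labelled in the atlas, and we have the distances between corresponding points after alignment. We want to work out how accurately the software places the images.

Every measured distance has passed through both a person and an algorithm. Let a be an atlas branch point, h the sonographer's mark, G the true image-to-atlas mapping and T the estimated one. Then

T(h) − a = [T(h) − G(h)] + [G(h) − a].

The first vector is misregistration and the second is marking error. Even perfect software leaves the second, and when it is several times the first, the distance mostly measures the sonographer. Repeated marking shows her scatter but misses a consistently wrong branch or plane. Separating the terms requires G, so we must make images for which it is known.

1. Have her define about 20 well-spread atlas landmarks.
2. Reslice the atlas at a typical probe tilt and the stage's step size, dropping partial end planes.
3. Randomly rotate and shift each plane by realistic amounts, add warps from real registrations, and alter the contrast. Save everything to obtain G and each landmark's true position s on its nearest plane. Check that G(s) lies within half a step of a.
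4. Obtain T with unchanged settings, including the search for tilt and planes.
5. Have her mark the unregistered simulation and several real scans, choosing planes herself, blind to transforms and results.
6. Calculate annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| in 3D, scaled by voxel size.
7. Present all three distributions beside each rat's distances, labelled as combined.

Real distances close to her simulated error suggest that the evaluation has reached her limit. Much larger ones call for checking overlays for misalignment or ambiguous vessels. Do not subtract her error from the real distances, because the difference is noisy and the conditions differ. The simulation shares the atlas's vessels and uses warps the software can represent, so its algorithm error is optimistic.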